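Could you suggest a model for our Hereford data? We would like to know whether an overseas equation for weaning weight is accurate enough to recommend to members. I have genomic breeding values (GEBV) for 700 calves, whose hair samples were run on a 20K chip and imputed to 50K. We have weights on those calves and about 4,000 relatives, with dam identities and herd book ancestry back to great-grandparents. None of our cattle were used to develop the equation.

Use bivariate pedigree REML, and above all let the GEBV have an estimated residual variance. A sum of marker effects sounds completely heritable, but imputation mistakes, swapped hair samples and wrong sires can leave its estimated heritability below a half.

Begin with the GEBV alone, fitting a mean, animal and residual. If heritability falls well short of one, investigate those errors, because a better model will not cure them.

Next add weight, with its fixed effects, direct genetic effect and, if supported, maternal genetic and maternal permanent environmental effects. Leave all genetic covariances free, including GEBV with maternal. Estimate both residual variances and, because your calves have both observations, their covariance. Start the GEBV residual at no less than 5% of its variance.

Your accuracy is the correlation between the GEBV's additive effect and the direct additive effect for weight. Quote it with GEBV heritability and standard errors. With so few weights, its standard error could be 0.2 or more.

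Forcing the GEBV residual to zero should understate accuracy, while dropping a positive residual covariance should overstate it. That comes from theory, so run the restricted version to see the difference. Keep the free model unless its GEBV residual converges to zero.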